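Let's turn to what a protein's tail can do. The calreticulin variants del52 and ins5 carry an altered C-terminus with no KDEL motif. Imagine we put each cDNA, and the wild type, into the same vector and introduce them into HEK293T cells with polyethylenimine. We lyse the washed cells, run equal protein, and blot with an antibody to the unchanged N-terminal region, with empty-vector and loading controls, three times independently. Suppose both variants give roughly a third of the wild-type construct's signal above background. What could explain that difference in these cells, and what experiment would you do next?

A lysate shows us how much protein remains in the cells after synthesis, degradation and export. Our antibody recognises a region shared by all three proteins, so the altered tail should not reduce detection, and the empty-vector lane accounts for endogenous calreticulin.

Could transfection itself have created the gap? We would need the variant plasmids to be delivered consistently worse than the wild type, yet all three share a vector, reagent and host, and both variants show the same drop across three independent experiments. That makes uneven delivery an unlikely explanation. The exact ratio might differ in a patient's blood cells, but we are asking about these HEK293T cells, where the comparison is fair.

The tail gives us a much better lead. Calreticulin enters the endoplasmic reticulum through its N-terminal signal peptide. When it escapes to the Golgi, the KDEL receptor recognises its last four residues and returns it. Both variants keep the entry signal but lack the retrieval signal, so they can continue out of the cell, into the medium that we discarded. The new tail could also make them less stable, and both processes could operate together.

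We can separate these possibilities by accounting for the protein outside the cells. Secretion predicts a higher medium-to-lysate ratio for the variants, which should fall when we block export with brefeldin A. If the medium cannot account for the deficit, a pulse-chase with proteasomal or lysosomal inhibitors would test for faster degradation.

Our leading explanation is therefore secretion through loss of KDEL, possibly with increased degradation. Next, we should blot matched proportions of conditioned medium and lysate, with and without a few hours of brefeldin A, including a cytosolic marker to check for cell leakage.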